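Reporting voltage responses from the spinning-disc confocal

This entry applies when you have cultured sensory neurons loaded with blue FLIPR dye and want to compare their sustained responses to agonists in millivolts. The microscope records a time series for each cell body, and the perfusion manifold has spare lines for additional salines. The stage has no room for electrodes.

1. Measure baseline F0 in 5 mM K⁺. Subtract background throughout, because it flattens relative changes.
2. Perfuse 15, 35, 70 and 120 mM K⁺ in place of Na⁺, holding dye and quencher steady. Wait 30 seconds before reading F, as the dye responds slowly.
3. For every preparation, fit ln(F/F0) against ln(K/5) with an intercept and confirm linearity. Include only concentrations above 10 mM, where Nernst behaviour is more likely. The apparent charge z is minus the slope. Goldman-Hodgkin-Katz calculations are a sound substitute only with your own measured permeabilities.
4. Compare z with −0.7, and never skip this step. Agreement with clamp can be about 10%, but it depends on K⁺ governing the potential, which is uncertain even in HEK cells and little tested in neurons. Magnitudes of 1 or greater suggest your millivolts will be too small, as can happen with borrowed permeabilities.
5. If |z| falls well short of 0.6, stop and verify on an electrophysiology rig. The cells may be depolarising less than predicted, making results at least twice too large.
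6. Convert accepted data using ΔV = (25.4 mV/|z|) × ln(F/F0) at 22°C.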